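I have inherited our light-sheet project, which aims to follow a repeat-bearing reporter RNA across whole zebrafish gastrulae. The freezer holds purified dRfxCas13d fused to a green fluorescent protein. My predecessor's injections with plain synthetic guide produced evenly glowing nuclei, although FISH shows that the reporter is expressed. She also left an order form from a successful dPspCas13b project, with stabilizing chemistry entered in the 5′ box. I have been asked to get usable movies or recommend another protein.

I shouldn't abandon this protein yet, because dRfxCas13d may label only once its guide is modified. Nor can I copy that form. RfxCas13d guides run 5′-repeat-spacer-3′, the reverse of PspCas13b guides, so the same entry would alter the handle that the protein must recognize. Changing microscopes does nothing to relax that requirement.

I will order 2′-O-methyl phosphorothioate on the last three spacer nucleotides, at the 3′ end, and write that the repeat must remain native. Protecting both ends would bring back the risk. The warning comes from dye on the PspCas13b repeat, so I can't claim that every repeat modification is harmful, but spacer protection is known to work for my ortholog. If we later want a dye, it goes at the 3′ end too and gets its own test.

I will inject preassembled complex at the one-cell stage, alongside plain and non-targeting guides. If spots are weak, I will try more dRfxCas13d. I will count nuclear spots in green, disregard nucleolar clumps, and verify them by single-molecule FISH.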